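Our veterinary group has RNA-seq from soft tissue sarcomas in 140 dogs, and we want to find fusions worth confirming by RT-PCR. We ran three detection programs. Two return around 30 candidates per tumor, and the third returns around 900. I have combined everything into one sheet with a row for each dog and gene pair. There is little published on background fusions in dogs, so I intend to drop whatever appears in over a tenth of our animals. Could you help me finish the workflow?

Your third program supplies over nine tenths of the calls, so the combined sheet mostly describes its behavior. If it falsely reports a pair in many dogs, you will also delete that pair from the few tumors in which it is real.

Rebuild the sheet with a column for each program, harmonizing gene names and matching pairs in either order. Keep candidates that at least two programs found in the same tumor. Demanding all three would lose real fusions, since each program misses some.

Only then measure recurrence, dividing the number of dogs with that two-program support by 140. Drop pairs above 10%, provided that comfortably exceeds the prevalence of any plausible driver. Calculate each program's own frequency too. Where just one reports a pair constantly, discount its vote and examine the evidence from the other two. Protect established pathogenic pairs that have two votes, and review those with one.

This way of counting is reasoned from experience with human tumors and needs local checking. Run any PCR-confirmed cases through it, omitting each dog from its own background and switching that protection off.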